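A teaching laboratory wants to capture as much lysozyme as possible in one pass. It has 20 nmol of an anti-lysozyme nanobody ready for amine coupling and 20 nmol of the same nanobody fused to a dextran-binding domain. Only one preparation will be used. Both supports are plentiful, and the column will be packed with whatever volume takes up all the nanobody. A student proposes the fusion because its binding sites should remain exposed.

Question 1. What would most people try first?

They would choose the fusion, because random amine coupling can block or damage binding sites.

Question 2. When does that choice backfire?

It can backfire when bed volume is fixed and the fusion saturates the beads at low density. Resins must then be ranked by density multiplied by targets bound per ligand.

Question 3. Does that apply here?

No. The bed can grow until it holds all 20 nmol, so low density costs no ligand. Binding per molecule decides the outcome, and the student should use the fusion.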